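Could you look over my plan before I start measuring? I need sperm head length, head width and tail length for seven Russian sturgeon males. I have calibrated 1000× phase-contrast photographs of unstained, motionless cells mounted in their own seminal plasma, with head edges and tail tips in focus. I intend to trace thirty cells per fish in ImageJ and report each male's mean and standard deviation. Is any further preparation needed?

Go ahead with the photographs you have. Russian sturgeon sperm heads measure too large when Diff-Quik or plain eosin swells them during staining for bright field. Your cells were never stained, so that cause is absent, and phase contrast already shows you both ends.

Apply your calibration, measure head length and maximum width, and follow each tail's curve to its tip. Include the acrosome in the head and the midpiece in the tail. Then summarize by male as planned, stating those boundaries and how the cells were mounted.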